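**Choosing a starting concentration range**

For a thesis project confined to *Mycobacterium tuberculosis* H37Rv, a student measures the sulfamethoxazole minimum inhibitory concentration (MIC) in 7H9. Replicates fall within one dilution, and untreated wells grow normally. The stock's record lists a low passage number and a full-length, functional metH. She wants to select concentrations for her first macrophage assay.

Broth can mislead when the methionine synthase MetH is defective, as in CDC1551. Vitamin B12, missing from 7H9 but seemingly supplied by host cells, then silences the alternative enzyme MetE, trapping folate and heightening sulfonamide sensitivity. Those strains need MICs without B12, with it, and with B12 plus methionine, beside an intact reference.

This student's strain has working MetH, so folate recycling continues when B12 arrives. She can use her MIC as measured. She should choose concentrations around and above it, then compare treated and untreated colony counts at 0 and 72 hours.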